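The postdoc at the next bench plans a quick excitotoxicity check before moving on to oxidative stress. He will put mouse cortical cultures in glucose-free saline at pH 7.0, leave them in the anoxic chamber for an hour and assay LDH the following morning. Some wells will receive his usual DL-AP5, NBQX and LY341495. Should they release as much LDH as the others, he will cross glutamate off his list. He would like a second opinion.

Repeat both groups in Asic1a-knockout neurons or with 100 ng/ml PcTX-1, and replace the DL-AP5 with 50 µM pure D-AP5.

The added groups matter most. At pH 7.0, glutamate directly potentiates the proton-gated channel ASIC1a, which his antagonists leave available. Moreover, even the D-AP5 version of his mixture increases ASIC1a-dependent death in mouse cortical cultures under these conditions. High LDH in treated wells therefore cannot clear glutamate. Knockout largely prevents that extra damage, while PcTX-1 inhibits the channel and suppresses injury.

The drug swap addresses a separate problem. L-AP5 enlarges ASIC1a currents in transfected cells, whereas D-AP5 does not. Whether the racemate alters injury is unsettled, but it is easy to avoid.

He should use NBQX and LY341495 at 10 µM each, include a parallel set at pH 7.4, and match pH within 0.02 units once the drugs are in. Live/dead staining and medium glutamate should accompany LDH, although glutamate levels cannot separate cause from leakage. My recommendation is to run this expanded plate and keep glutamate on his list.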